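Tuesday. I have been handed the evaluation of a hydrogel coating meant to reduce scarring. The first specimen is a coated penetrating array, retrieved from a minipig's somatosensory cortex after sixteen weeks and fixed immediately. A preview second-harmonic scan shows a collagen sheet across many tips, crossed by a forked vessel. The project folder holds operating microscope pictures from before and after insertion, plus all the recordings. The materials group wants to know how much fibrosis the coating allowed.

I could simply measure the sheet, but that assumes it grew around the tips. Ordinary pia also gives a second-harmonic signal, and it may have peeled off during retrieval. I would then be blaming the coating for a membrane the pig already had. Cutting the vessel out of my mask would leave the rest of that membrane in the score and discard my best landmark.

So nobody cleans this specimen until I have tiled stacks of all of it, with side views showing what lies on the base, shanks and tips.

The deciding question is whether that fork existed before implantation. I will trace every vessel as seen from the tip side and flip the tracing, because the surgeon looked from the opposite direction. The post-insertion picture tells me where to draw the grid on the pre-insertion one. If the traced branches fall along the original surface vessels, I have pia. This approach has had very little validation, so I want to see deliberately offset and rotated versions fit worse.

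A match raises another question: did those tips ever get through? I will open the recordings for exactly those channels. Big spikes would support tips in cortex, with the membrane dragged over them on the way out. I need late sessions as well as early ones, in case meningeal growth gradually raised the array. Weak signals would settle nothing.

Scar could be present too. Fixation was quick enough for a nuclear stain, so I will look for crowded nuclei in collagen spreading down the shanks from the base, without obvious vessels. Even that is only suggestive.

The group will get adherent tissue listed by electrode as pial, probably fibrotic or unresolved. Pia stays out of the fibrosis total, and I will check whether including the unresolved sites changes my assessment of the coating.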